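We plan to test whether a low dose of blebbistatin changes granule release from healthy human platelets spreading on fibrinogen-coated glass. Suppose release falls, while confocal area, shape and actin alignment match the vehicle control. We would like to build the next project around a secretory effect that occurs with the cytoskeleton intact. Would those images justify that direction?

A hasty conclusion would rule out a cytoskeleton that has actually loosened. In these platelets, 3 μM blebbistatin thins the actin within bundles, dims myosin IIA clusters and disperses vinculin, yet confocal morphology responds only above about 16 μM.

Consider how the images arise. Area and alignment record where labelled material lies. Bundle signal also depends on how much is there. If a perpendicular profile has intensities I across a width w, then ΣI/w estimates packing, and it can fall while the outline stays fixed. Confocal blur obscures w, so obtain it by τSTED with 20 nm pixels.

Likewise, cluster position says little about myosin content, so threshold the clusters and take their median intensity. Adhesion length misses internal spacing, so image vinculin by STORM and run DBSCAN within adhesions, starting at 17 nm and 15 points. Divide each cluster's localizations by its area.

All three readouts depend on labelling. Stain your dose, vehicle and a 3 μM control together, and compare groups. If your dose gives weaker actin and myosin signals and larger, sparser vinculin clusters, drop the intact-cytoskeleton premise from the project.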